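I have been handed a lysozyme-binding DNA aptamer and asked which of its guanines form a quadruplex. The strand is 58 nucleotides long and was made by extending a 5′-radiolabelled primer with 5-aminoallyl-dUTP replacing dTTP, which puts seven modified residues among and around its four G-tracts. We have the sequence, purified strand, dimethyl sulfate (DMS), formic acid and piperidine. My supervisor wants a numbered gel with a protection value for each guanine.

Everything depends on the numbering, so what will give a band? My habit would be to treat aminoallyl-dU (X) as thymine and expect gaps. But X is cleaved in both reactions after piperidine. I must read the formic acid ladder as A+G+X and the DMS lanes as G+X. Otherwise, counting upward, every X would push my later labels one purine toward the 3′ end, or one guanine in a DMS lane. An X beside a protected tract could also pass for an exposed guanine.

First, I will list the expected fragments, including all seven X positions. Destroying residue n leaves n−1 labelled nucleotides.

Next, I will anneal one portion in 50 mM KCl and another in 50 mM LiCl, which disfavours quadruplexes. Each gets about 1% DMS for two minutes at room temperature, adjusted to leave most strands whole. I will quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes. The gel also needs untreated DNA, a piperidine-only sample and a formic acid ladder of this same strand.

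Since the shortest fragments may be lost, I will number from an unmistakable cluster. Bands strong only in the ladder are A. Those shared with the lithium lane are G or X, and the sequence tells me which. The resolved ladder should account for every A, G and X, with gaps at C and ordinary T.

Then I will subtract background, normalise to total lane signal, and calculate 1 − (potassium/lithium) for guanines alone. X gets its own symbol because it does not report guanine N7 accessibility.

The evidence for X cleavage is thin and qualitative, so I cannot predict band strength, and a blank piperidine-only lane will not rule it out. If any label stays doubtful, I will probe a dTTP version and look for the bands that vanish, comparing patterns because mobilities may differ.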